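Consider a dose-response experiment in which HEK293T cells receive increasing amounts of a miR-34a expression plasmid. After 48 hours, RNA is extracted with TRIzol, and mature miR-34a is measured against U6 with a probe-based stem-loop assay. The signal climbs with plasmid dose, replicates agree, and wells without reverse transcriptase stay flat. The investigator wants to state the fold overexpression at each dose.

Part of this rise may be the plasmid itself. It carries through TRIzol, and stem-loop assays respond to DNA encoding the precursor even when a hydrolysis probe is used. The flat wells offer little reassurance, because most of the false signal appears only with reverse transcriptase, probably because that enzyme also copies DNA.

Remove the DNA first. Combine 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer and 40 units of RNase inhibitor in 20 µL. Prepare a matching tube without DNase. Hold both at 37°C for an hour, add EDTA to 5 mM, heat at 75°C for 10 minutes, and chill. Remeasure, dilute to 2 ng/µL, and use 5 µL per 15 µL reverse transcription.

For each tube, calculate ΔCt = Ct(miR-34a) − Ct(U6). Inflation is approximately 2^(ΔCt treated − ΔCt mock), so a three-cycle shift would mean an eightfold overestimate. The error varies between assays and has been examined in only a few, so measure your own. Confirm digestion with plasmid alone, and build the curve from treated samples.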